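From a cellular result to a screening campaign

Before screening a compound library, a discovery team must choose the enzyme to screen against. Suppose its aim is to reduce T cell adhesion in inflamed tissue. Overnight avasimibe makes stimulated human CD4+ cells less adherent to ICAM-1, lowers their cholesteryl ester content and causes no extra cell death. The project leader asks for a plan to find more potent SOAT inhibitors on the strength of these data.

Validate the target first, because optimising SOAT potency could discard the activity that reduced adhesion. In such cells avasimibe also curbs glucosylceramide synthase (GCS), a change that ester and viability measurements cannot reveal.

The deciding experiment compares adhesion under vehicle, avasimibe, the GCS-sparing SOAT inhibitor pactimibe, and the selective GCS inhibitor eliglustat. Match the two SOAT inhibitors for ester depletion at non-toxic doses. D-PDMP has too many side activities to replace eliglustat.

In every arm, quantify esters, free cholesterol, and plasma membrane hexosylceramide (HexCer) and ceramide (Cer). Calculate, donor by donor:

R = (HexCer/Cer with drug) ÷ (HexCer/Cer with vehicle)

When R stays below one, suspect a GCS block and verify it by measuring conversion of NBD-C6-ceramide to glucosylceramide in lysates.

Screen against SOAT if pactimibe reduces adhesion with sphingolipids intact while eliglustat does nothing. Turn to GCS if only eliglustat mimics avasimibe, and keep both candidates if both do. Since the evidence on avasimibe and GCS is still thin, confirm the chosen enzyme by knockout.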